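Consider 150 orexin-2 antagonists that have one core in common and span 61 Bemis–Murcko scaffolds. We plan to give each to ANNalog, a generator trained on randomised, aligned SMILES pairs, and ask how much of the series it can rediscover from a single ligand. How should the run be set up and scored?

Removing the input's scaffold leaves 60 targets, so recall is the number of distinct targets generated divided by 60, averaged over inputs.

Let p be the probability that one sample has a given target scaffold. Assuming independent draws, N samples find it with probability 1 − (1 − p)^N. Expected recall is the mean of this over targets. Raising N helps, but scaffolds with p far below 1/N remain mostly unseen.

Now p depends on the input string and the tokens already decoded, and we control both. The algebra does not say which choices help; that comes from the model's known behaviour. With thousands of draws, expect about three of the 60 from canonical strings, twelve from core-first strings and fourteen with the core also forced. The large first gain might reflect copying of early tokens, or simply randomisation, but the procedure needs neither assumption.

We therefore match the core and shuffle with RenumberAtoms, writing with canonical=False until _smilesAtomOutputOrder shows the core leading. We force those tokens, leaving variable positions free, and score 5,000 multinomial samples per ligand.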